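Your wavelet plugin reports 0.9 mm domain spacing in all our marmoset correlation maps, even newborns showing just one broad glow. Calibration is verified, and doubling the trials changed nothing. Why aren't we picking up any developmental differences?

In the newborns, the 0.9 mm is most likely coming from your region of interest (ROI) or analysis settings. A wavelet fit can return a best scale even when nothing repeats, and a single broad glow has no spacing to measure. I'd treat the older animals' values as unverified too.

These are the causes I'd check, in order.

1. The wavelets may be fitting the ROI's edges, so similar windows give similar values. Fill each animal's ROI with a constant correlation and repeat the identical fit. If the mean is subtracted, use a smooth, nonperiodic decay with matched noise instead. Compare real and null values within each age, paired by animal. Also apply the newborn ROIs to clearly patterned maps to check that their spacing survives.
2. Bandpass filtering may be creating the peak. Removing low frequencies from a smooth, falling spectrum leaves a maximum near the cutoff, however many trials you collect. Shift the cutoffs by about 30%, including any applied before computing correlations. If the answer follows, widen the band until the estimates from clearly patterned maps stop moving.
3. The search range may be too narrow or coarse. See whether 0.9 mm is an endpoint or one of only a few tested scales. Try about 0.3 to 2 mm in 5% steps, as far as your window allows, since you need about three cycles in view.
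4. A failed fit may be returning its starting value or a default. Suspect this if the results match to every digit, and check the log and initial parameters. Failed fits should be recorded as missing.

To test the settings, run synthetic patterns with 0.6 and 1.2 mm periods, plus smooth noise without periodicity, through the entire pipeline. If the patterns also give 0.9, look at the range, a default or a very narrow filter. If only the noise does, the estimator works but needs a rule for rejecting maps without a real peak.

For the developmental comparison, plot correlation against distance from the seed in minimally filtered data. Report spacing only where it departs from the ROI null and a trough and secondary peak exceed those in identically processed noise. Use that peak's strength to track modularity with age. Score the other maps as having no established spacing, since a glow can hide modules and true spacing can coincide with the null. The change from glow to patches may be your developmental result, provided newborn signal quality and anesthesia are comparable.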